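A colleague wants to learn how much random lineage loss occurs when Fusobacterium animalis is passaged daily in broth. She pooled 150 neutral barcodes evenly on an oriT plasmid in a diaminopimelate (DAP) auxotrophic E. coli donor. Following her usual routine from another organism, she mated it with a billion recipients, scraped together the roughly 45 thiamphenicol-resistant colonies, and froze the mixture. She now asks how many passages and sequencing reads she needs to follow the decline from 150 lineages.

The starting population needs rebuilding before either number is chosen. Forty-five colonies supply at most about 45 barcodes, so most of her apparent losses would have happened before the first passage. Deeper sequencing cannot recover them.

Her yield is ordinary for a species that gives 10^-8 to 10^-7 transconjugants per untreated recipient. Having all k barcodes with 95% probability calls for about k × ln(20k) independent founders, here 1,200. Without treatment, she would need 12 to 120 billion recipients, with extra for skew and sibling colonies.

The most useful addition to a larger mating is a 15-minute exposure of the recipient to 12% (vol/vol) ethanol, which may roughly quadruple efficiency. Borrowing a 42°C shock from another organism could forfeit that gain.

For the repeat, she should grow donors for about 9 hours and recipients for about 6, the latter anaerobically in tryptic soy broth plus 5 µg/mL hemin and 1 µg/mL menadione. Each is pelleted (3,500 × g, 5 minutes) and washed in antibiotic-free medium. Only the recipients receive ethanol, which is washed away afterward. The partners are then mixed in 1 mL of supplemented broth, pelleted (1,500 × g, 5 minutes), and spotted on Columbia agar with hemin, menadione and 300 µM DAP. Anaerobic mating at 37°C lasts 18 to 20 hours, followed by anaerobic selection on DAP-free agar with 5 µg/mL thiamphenicol.

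This dose rests on little evidence. She should first test it against heated and untreated portions of several independent cultures, measuring viability before and after. Both frequency and total colonies should rise, since dead recipients can improve the former without supplying founders. Heavy killing calls for gentler exposure, and total yield should set the mixing ratio.

Once barcode sequencing confirms all 150, she can plan passages and read depth from their measured starting abundances.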